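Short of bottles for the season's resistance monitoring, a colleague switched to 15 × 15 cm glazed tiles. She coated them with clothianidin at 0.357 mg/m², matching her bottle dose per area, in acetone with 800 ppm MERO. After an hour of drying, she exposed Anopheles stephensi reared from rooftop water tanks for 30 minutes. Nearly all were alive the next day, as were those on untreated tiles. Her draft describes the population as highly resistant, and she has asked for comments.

Recalibrate the tiles with a susceptible colony, settling the MERO level first. Matching dose per area works roughly for insecticides in plain acetone, but those needing MERO can be about 10 to 200 times less potent on tiles. Fully susceptible mosquitoes would probably have survived this coating too, so the draft's conclusion is unsupported.

Clothianidin depends much more on MERO concentration on tiles than in bottles. Start at 2000 ppm and confirm that the adjuvant alone is tolerated. That change will not rescue the bottle dose, so also test fivefold dilutions from 500 to about 0.006 mg/m². Half the colony may die near 1 mg/m², although the evidence is thin and her own curve must decide.

Add doses around the transition, check that mortality approaches 100% on independently coated batches, and take twice the concentration estimated to kill 99.9% as a provisional discriminating dose. Keeping MERO, volume and timings fixed, retest the rooftop mosquitoes alongside the colony and standard bottles. Any formal claim of resistance should rest on the standard assay.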